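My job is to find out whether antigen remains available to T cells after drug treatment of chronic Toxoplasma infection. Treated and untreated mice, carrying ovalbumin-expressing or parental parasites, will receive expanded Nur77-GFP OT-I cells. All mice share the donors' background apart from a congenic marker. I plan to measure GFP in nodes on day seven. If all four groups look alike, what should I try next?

Rejection of the donors would be most people's first thought, but the matched background makes it unlikely.

What bothers me is that even my positive and negative controls would agree. An assay that cannot tell its controls apart cannot measure an intervention, however many replicates I add.

Those controls are the two untreated groups, and day-seven GFP in expanded cells can indeed fail to separate them. The explanation is unknown. I could end up crediting the drug with clearing antigen that I was never able to detect.

Next I should make division the deciding measurement, because it can reveal stimulation that GFP misses. I will add CellTrace Violet just before transfer and score fully diluted congenic donors on day seven. Untreated mice should show severalfold more dilution with ovalbumin. Neither distant nodes nor low parasite PCR signals guarantee a negative, so I will test for remaining antigen by comparing treated ovalbumin-strain mice with treated parental-strain mice.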